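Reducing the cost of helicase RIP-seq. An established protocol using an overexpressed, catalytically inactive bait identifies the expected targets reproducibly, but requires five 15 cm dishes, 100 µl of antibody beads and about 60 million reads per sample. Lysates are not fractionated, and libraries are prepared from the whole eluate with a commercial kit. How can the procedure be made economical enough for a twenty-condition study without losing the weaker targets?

The largest saving is probably in removing rRNA, which often dominates whole eluates from inactive helicases. First check the rRNA fraction and duplication in your existing data, then downsample to 10, 20 and 30 million reads and score recovery of a fixed list of weak targets. If 80% of reads are ribosomal, about 15 million after depletion should match your present useful depth.

RNase H depletion with a homemade oligo pool is cheap at this scale. Avoid poly(A) selection or pelleting ribosomes, since either can discard real targets. If rRNA is already low, skip depletion and let downsampling set the depth.

Next, pilot one and two dishes against five, in duplicate, with 20 µl beads per dish. Blot the flow-through to see whether fewer beads would suffice. Choose the smallest scale that preserves weak-target enrichment and library complexity, because deeper sequencing cannot recover lost molecules. I would budget for two dishes, 40 µl beads and 20 million reads.

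Test half-volume library reactions with UMIs in the same pilot. Early barcoding and pooling before depletion saves more, but is worth establishing mainly if further studies will follow.

Keep three replicates, matched inputs and a control IP in each batch, since weak targets depend on them. Sequence the pool shallowly first, then rebalance and top up.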